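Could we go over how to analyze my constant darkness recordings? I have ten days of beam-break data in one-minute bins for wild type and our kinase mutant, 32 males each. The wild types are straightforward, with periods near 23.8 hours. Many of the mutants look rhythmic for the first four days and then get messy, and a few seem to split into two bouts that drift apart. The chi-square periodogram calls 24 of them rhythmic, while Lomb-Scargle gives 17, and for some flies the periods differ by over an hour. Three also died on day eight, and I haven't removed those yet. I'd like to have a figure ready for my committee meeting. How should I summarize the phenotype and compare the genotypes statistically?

I'd describe the phenotype as progressive loss of rhythm consolidation, and make rhythm strength the main comparison, because a single period poorly describes a fly that damps or splits. That probably also explains why your periodograms disagree.

First remove the three dead flies and report the exclusion. Drop the first DD day, then analyze days 2 to 10 in 30-minute bins for rhythmicity, keeping finer bins for chi-square period estimates. Use one method and threshold for both genotypes. I'd choose Lomb-Scargle over 18 to 30 hours, with chi-square as a supplementary check.

Compare percent rhythmic with Fisher's exact test, and power across all surviving flies with Mann-Whitney. Compare period only among rhythmic flies with one clear peak, using Welch's t-test. To test the deterioration, calculate each fly's change in power between days 2 to 5 and 7 to 10, then compare that change between genotypes. Those windows are too short for precise periods. Score splitting from actograms blind to genotype and report the count.

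For the figure, show double-plotted actograms of a wild type, a damping mutant and a splitter, followed by percent rhythmic and dot plots of period and early versus late power. Use individual actograms, since averaging flies that drift apart mimics damping. If you repeat the run, record 14 days to resolve the split components.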